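A cell biologist would naturally assume that lipid which fails to travel between cells separated by a fine membrane needs direct contact. But I read that unfiltered medium from the donors can still deliver it. Possibly the membrane stops bulky carriers.

A polymer chemist might similarly blame air when dried cellulose refuses a graft. Yet soaking the fiber for a day restores the reaction, probably by reopening pores. Both negatives seem to arise because two things never met.

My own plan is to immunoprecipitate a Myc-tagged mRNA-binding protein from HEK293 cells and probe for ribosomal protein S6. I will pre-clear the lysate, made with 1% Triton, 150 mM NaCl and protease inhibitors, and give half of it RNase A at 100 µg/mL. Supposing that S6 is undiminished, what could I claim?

I too would be reading a lack of effect without knowing that the route was open, and a blocked route gives that result regardless of what lies beyond. My RNase is like the stranded carrier, and my RNA like the sites within closed pores. I could call S6 RNA-independent while an intact transcript holds it.

Some mRNA–protein particles survive exactly this treatment, probably through compaction, so I could claim little yet. Having no membrane to remove, I must open the material, as the chemist does. I'll digest at 150, 450 and 600 mM NaCl, each beside a no-RNase control. If S6 falls against its control only in high salt, I'll report a protected RNA bridge.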